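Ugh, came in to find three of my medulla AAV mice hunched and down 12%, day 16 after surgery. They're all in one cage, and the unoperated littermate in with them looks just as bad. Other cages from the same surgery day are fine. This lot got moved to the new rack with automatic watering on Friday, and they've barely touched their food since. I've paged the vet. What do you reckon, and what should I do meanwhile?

They're almost certainly not getting water. The sick littermate points away from surgery, and thirsty mice stop eating. Either the valve is dry or the cage isn't docked, or they haven't learned to use it. Press the valve to check flow.

Give them a familiar bottle now, with hydrogel and wet chow on the floor, and warm half the cage. If the vet or your protocol allows, give each 0.5 to 1 ml of warm saline subcutaneously. Check the rest of that rack immediately and tell the facility staff.

They should brighten within hours and regain weight over a day or two. Any mouse that's cold, barely responsive or unable to drink needs emergency attention. If water doesn't help, isolate the cage and have the vet investigate infection.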